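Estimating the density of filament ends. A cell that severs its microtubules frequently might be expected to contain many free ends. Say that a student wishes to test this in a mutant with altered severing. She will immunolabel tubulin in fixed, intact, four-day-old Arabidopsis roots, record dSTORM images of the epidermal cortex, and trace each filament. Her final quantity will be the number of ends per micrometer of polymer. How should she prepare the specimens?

Ends can be counted only on clear, continuous filaments, and generous staining does not ensure them. In these roots, surplus fluorescent secondary increases background and degrades localization. Practical experience, rather than matched comparison, indicates that the 1-10 µg/mL used on animal cells can leave nothing traceable, while overdilution leaves gaps, which would count as ends. She should begin with 1.0 µg/mL primary and 0.04 µg/mL secondary. Because outcomes vary among laboratories, her first wild-type batch should also include 0.1 µg/mL and her customary dose. Expecting a dilute condition to win, she should use the most precise gap-free one for both genotypes.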